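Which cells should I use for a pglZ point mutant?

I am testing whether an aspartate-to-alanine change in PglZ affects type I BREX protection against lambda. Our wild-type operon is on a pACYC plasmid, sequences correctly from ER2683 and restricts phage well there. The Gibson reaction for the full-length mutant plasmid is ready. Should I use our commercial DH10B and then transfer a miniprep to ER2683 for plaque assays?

Put the Gibson reaction straight into ER2683, even if you get fewer colonies. DH10B can return nothing but BREX plasmids with inactivating mutations, possibly because the working system harms it. Such damage would make your substitution look disabling whether it is or not. You already know that ER2683 maintains your active operon.

Sequence several complete plasmids and keep the correct clones in ER2683. Evidence for this host effect is narrow, so assemble wild type alongside as a check. If both come back with assorted defects, change strain before screening more colonies.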